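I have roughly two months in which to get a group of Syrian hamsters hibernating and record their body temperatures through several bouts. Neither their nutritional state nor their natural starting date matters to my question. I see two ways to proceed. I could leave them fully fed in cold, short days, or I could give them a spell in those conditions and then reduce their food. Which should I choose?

Waiting would take about three months, which I don't have. With the second option, almost all should start about a month after entering the cold, though my stock could differ.

I'll pilot the complete schedule: three weeks at 5 °C with 8 hours of light, then 10 g of food, 5 g the next day and 3 g daily, in unchanged conditions. I'll use 115–135 g animals beside weight-matched, freely fed controls. Failed arousals can kill, so rescue rules come first. If they enter early and keep rewarming spontaneously, I'll adopt it.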